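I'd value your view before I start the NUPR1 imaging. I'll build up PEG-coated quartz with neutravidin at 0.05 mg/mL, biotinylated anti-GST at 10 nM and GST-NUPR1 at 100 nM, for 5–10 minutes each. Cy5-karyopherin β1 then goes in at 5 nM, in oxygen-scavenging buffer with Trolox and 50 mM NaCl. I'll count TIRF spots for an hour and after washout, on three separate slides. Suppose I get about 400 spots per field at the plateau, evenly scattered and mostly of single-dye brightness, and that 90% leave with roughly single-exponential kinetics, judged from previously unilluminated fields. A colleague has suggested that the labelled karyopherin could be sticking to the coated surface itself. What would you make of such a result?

Let's draw the layers and ask what your colleague's idea predicts. Protein does stick to defects in PEG, but we would usually see clumps, mixed lifetimes and a large fraction that never washes off. We have evenly scattered single molecules, 90% of which leave at roughly one rate. At only 5 nM, decent PEG typically gives a few to a few tens of spots per field, as a rough estimate, whereas we would need hundreds to overturn the reading.

Could the karyopherin instead bind GST, antibody or neutravidin? That could give uniform kinetics, and low salt favours electrostatic binding. But we would need fairly tight binding to normally inert partners, while NUPR1 is a basic nuclear protein with a localisation signal, a much more natural ligand. Bleaching cannot explain the loss either, because we count fresh fields.

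So we would read this as reversible binding of karyopherin β1 to immobilised NUPR1, with one dominant kinetic class, and the persistent 10% as plausibly including stuck protein. A channel with GST alone would measure the background, and we expect it to be low. We should call the washout rate an apparent off-rate, since any bait leaving the antibody also contributes.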